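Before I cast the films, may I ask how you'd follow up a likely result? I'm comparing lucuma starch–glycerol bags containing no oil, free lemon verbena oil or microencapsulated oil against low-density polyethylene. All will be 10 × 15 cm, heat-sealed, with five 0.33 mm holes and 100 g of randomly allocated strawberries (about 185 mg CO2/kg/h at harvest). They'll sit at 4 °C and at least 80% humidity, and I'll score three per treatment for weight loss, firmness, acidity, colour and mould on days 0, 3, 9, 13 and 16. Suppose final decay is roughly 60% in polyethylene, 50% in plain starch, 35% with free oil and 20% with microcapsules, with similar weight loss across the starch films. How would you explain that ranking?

I'd read it as antifungal activity from the oil, prolonged by encapsulation. Free oil loses citral and other volatiles during drying and early storage, whereas capsules keep releasing them as mould gets going. Similar weight loss argues against moisture explaining the differences among starch films, while polyethylene probably does worst because it traps condensation.

Could the bags be developing different atmospheres? At 4 °C, respiration should fall to roughly 20 to 40 mg CO2/kg/h, or 1 to 2 mL per bag hourly. Five holes that size give roughly 60 to 80 mL/h of diffusive exchange, so I'd estimate 2 to 3% CO2 and around 19% oxygen even with an impermeable film. Suppressing mould takes about 10% CO2 or more, and every bag has the same holes, so that won't explain your ranking.

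I'd follow up by measuring citral remaining in the two oil films on your sampling days. It should fade early with free oil and persist with microcapsules.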